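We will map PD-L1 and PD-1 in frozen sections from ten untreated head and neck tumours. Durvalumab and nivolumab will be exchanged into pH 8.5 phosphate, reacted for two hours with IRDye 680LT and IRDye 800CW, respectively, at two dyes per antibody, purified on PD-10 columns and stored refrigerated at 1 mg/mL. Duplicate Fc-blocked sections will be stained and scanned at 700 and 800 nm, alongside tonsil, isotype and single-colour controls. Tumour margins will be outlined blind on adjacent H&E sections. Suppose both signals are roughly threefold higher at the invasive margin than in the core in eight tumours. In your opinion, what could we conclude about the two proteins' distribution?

The signal begins as dye attached to antibody. Buffer exchange removes competing formulation components, two dyes per antibody rarely abolish binding, and PD-10 purification removes most free dye. Leftover dye or sticky conjugate could still favour stroma at the margin, but it would have to supply much of the signal to create a threefold contrast. That should be evident with similarly labelled isotypes, while tonsil checks binding and single-colour controls check bleed-through.

In the section, both antibodies recognise sites used for PD-1 binding to PD-L1, so engaged protein might go uncounted. That natural interaction is weak and rapidly reversible, however, whereas the antibodies bind far more tightly. Untreated tumours also contain no competing therapeutic antibody, so substantial masking is unlikely.

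Finally, the scanner sums fluorescence over an area. Dense immune infiltrates can raise the signal without any increase per cell, but this is still real enrichment of the protein. Extensive core necrosis could exaggerate the contrast and can be excluded using the H&E sections.

With the controls behaving as expected, the reasonable conclusion is that PD-L1 and PD-1 are both enriched at the invasive margin in eight of these ten tumours, by roughly threefold in staining per area. This shows regional co-enrichment, without identifying the expressing cells or demonstrating that the proteins are engaged.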